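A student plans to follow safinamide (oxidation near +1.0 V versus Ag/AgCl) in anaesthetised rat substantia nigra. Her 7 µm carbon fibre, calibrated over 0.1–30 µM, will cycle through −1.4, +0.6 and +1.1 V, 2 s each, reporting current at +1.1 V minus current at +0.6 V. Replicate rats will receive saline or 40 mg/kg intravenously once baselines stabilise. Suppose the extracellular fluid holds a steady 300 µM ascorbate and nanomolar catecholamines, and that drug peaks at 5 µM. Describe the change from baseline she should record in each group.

The subtraction responds to anything that passes a different current at +1.1 V than at +0.6 V, including surface background. Ascorbate and catecholamines oxidise at both potentials and largely cancel, whereas safinamide contributes only at the higher one. Cancellation is imperfect because the diffusion layer grows between readings, and a rough 10% mismatch on 300 µM ascorbate would exceed the drug signal. However, steady ascorbate gives a steady offset, which disappears when change from baseline is taken. Safinamide could raise dopamine by inhibiting MAO-B, but even a severalfold rise from nanomolar levels, mostly subtracted, is negligible beside 5 µM.

The −1.4 V step reduces oxygen to peroxide, which can oxidise near +1.1 V. The intervening two seconds let it diffuse tens of micrometres from a 7 µm fibre, so little is recaptured. That remainder also belongs to the baseline unless oxygenation changes substantially. Without drug at the electrode, the record should therefore remain level.

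Fouling and hindered diffusion in tissue will probably lower sensitivity relative to buffer. This affects the conversion to concentration, but 5 µM is fifty times the lowest standard, so even a severalfold loss should leave a measurable response.

Saline rats should show an essentially flat trace, apart from noise and slight drift. Dosed rats should show an increase in the anodic difference current, beginning within minutes, peaking as the drug reaches 5 µM and declining gradually as it clears. That change is attributable to safinamide, although its height will probably fall below that of a 5 µM buffer standard.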